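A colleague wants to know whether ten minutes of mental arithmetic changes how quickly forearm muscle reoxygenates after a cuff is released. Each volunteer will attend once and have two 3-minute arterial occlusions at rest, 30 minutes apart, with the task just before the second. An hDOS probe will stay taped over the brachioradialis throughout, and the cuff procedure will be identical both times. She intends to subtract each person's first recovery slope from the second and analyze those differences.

The paired analysis suits these measurements.

The thing to look for in reviewing a plan like this is a number that travels between instruments. Forearm saturation falls and recovers considerably more slowly on the time-domain hDOS than on the continuous-wave INVOS 5100C. Had she measured the first occlusion with the INVOS and the second with hDOS, the switch alone could have looked like an effect of the task. Judging her slopes against an INVOS cutoff would have been similarly misleading.

Here one probe stays on one muscle for a single visit, and each volunteer's own first slope is the reference. Both values come from the same optics and algorithm, through the same skin and fat. The cuff is released by the clock, so its timing doesn't rely on anyone else's desaturation rate either. She needs neither a correction factor nor a second oximeter.

She should fit both recovery slopes by the same rule, calculate second minus first for each person, and report the mean change with its confidence interval, naming the device and site. The measurements can go ahead as written.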